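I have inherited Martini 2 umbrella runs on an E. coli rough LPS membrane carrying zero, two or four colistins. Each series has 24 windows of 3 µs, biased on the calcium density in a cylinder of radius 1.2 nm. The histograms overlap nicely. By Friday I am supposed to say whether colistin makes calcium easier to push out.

My instinct is to run WHAM, but am I comparing the same physical state? In Martini 2, removing calcium can freeze the nearby sugars, ions and water. Colistin brings that on at milder depletion, so it could appear to hinder displacement while really helping it. A frozen window can pass my convergence tests too.

So I'll start with the last microsecond of every window, averaging separate lateral density maps for calcium, core sugars and headgroup water. Moving beads smear out, and stuck ones make sharp dots. I trust the water most, since LPS barely moves anyway.

For that same microsecond I'll compute each lipid A phosphate's RMSF, √⟨|x − ⟨x⟩|²⟩, and plot the mean against calcium density, using the unbiased, colistin-free membrane as my reference. A drop accompanied by dots marks the onset.

Then I can compare profiles wherever all three series stay mobile. If there is no such stretch, or stiffening follows freezing, Friday's answer is that I can't separate the effects. This restriction is only a precaution, so I'll request atomistic runs with and without colistin to check the sign.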